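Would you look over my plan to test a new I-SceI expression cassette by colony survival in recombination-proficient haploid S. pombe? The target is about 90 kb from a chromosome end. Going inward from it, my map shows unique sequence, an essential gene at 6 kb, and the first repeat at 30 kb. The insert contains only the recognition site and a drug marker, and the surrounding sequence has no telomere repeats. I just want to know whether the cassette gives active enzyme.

Your plan is sound. Survival misleads beside gal1, where cells live through cutting and lose about 20 kb of dispensable DNA inward to a repeat. At your site, reaching the first repeat would delete an essential gene, and no telomere repeats adjoin the cut to seed an end, so survival should report cutting.

Plate equal cell numbers with and without inducer, including no-enzyme and no-site controls, and divide induced by uninduced counts. Expect some escapers. If counts fall sharply only with both enzyme and site, call the cassette active.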